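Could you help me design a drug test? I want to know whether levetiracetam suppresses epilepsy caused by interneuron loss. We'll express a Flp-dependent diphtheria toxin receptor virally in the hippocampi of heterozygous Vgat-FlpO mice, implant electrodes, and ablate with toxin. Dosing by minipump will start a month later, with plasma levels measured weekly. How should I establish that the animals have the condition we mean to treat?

Most people would ask first about adequate drug exposure, but your plasma measurements cover that. I'm more interested in the assumption that an engineered animal is healthy until you intervene. Stocks made for one purpose can have unadvertised traits, and if one mimics your sign of success, you'll count successes that never occurred. In Borrelia, a resident kanamycin resistance cassette gives partial gentamicin protection, possibly through a side activity of its enzyme, so cells that took up no new DNA pass selection.

Your selection is having seizures, and your marked parent is the driver line. You could enrol mice whose epilepsy owes nothing to ablation, and report the drug's effect on the wrong disorder.

Vgat-FlpO heterozygotes can seize spontaneously after injection and implantation alone, at rates resembling those seen weeks after ablation, just when you intend to dose. The insertion may impair inhibition, although that is unproven and the evidence is from a single colony. Neither quiet noncarriers nor histology will validate your model.

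Randomize operated carriers to ablation or saline, and include reporter-only carriers given toxin. After two weeks' recovery, collect at least a week of continuous baseline video-EEG, then record through ablation until dosing. Proceed only if frequency rises more in ablated carriers and the excess persists. If they seized beforehand, describe the model as epilepsy worsened by ablation.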